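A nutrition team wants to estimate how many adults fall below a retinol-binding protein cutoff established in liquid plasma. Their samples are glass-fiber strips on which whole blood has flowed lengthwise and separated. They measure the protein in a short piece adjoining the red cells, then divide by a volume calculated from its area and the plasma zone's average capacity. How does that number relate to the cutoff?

Let recovered mass equal C × A × k × g × s, for concentration C, area A, volume per area k, positional yield g and strip-wide offset s. Dividing by Ak leaves Cgs. Within 5 mm of the cells, g can nearly double, hiding low values. Farther out it falls slowly, so extracting the whole 5 to 20 mm stretch makes g repeatable enough to calibrate against liquid plasma. To reduce s, multiply by the person's mean total protein over that strip's total. These bounds are provisional, so check consecutive sections before applying the cutoff.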